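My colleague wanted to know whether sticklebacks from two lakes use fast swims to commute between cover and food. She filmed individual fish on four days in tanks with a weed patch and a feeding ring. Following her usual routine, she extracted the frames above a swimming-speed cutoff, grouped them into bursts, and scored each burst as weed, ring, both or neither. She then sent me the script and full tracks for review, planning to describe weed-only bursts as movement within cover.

My review was that the scoring shows where the fish swim fast, but cannot yet support that description. A fish can ease away from the ring, burst as it nears the weed, and glide to a halt. Only the burst passes the cutoff, so the whole commute is scored as weed-only. If fish from one lake accelerate later, the populations will seem to travel differently even when their routes match.

I recommended the following revision, in which the second step matters most.

1. Merge fragments belonging to one swim, checking the permitted gap on video. Keep these unextended bursts for counts, duration and speed.
2. Score each burst again with about one second of track added before and after it. Draw the approach, burst and glide in separate colors, and tabulate how many single-zone labels become "both."
3. Tune the margin, because one second is not an established value for these fish. Find where burst-aligned speed returns to baseline, confirm this in the footage, and repeat with half and twice that margin.
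4. Score equally long stretches without bursts, matched for fish, session period and starting zone, since extra track alone produces extra zone contacts. Mark windows that include another burst or a disturbance.
5. Fit a multilevel multinomial model to each scoring: log[P(category)/P(neither)] = lake × day + fish-specific intercept and day slope. Contrast the predicted probabilities, as coefficients are hard to interpret if one population seldom scores "neither."
6. Present both scorings, using the extended one for statements about commuting. To claim that fish flee into cover, also record which zone they visited first.

Finally, I asked her to confirm that tank dimensions and weed patches were alike for both populations. A larger patch would catch more bursts regardless of which lake the fish came from.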